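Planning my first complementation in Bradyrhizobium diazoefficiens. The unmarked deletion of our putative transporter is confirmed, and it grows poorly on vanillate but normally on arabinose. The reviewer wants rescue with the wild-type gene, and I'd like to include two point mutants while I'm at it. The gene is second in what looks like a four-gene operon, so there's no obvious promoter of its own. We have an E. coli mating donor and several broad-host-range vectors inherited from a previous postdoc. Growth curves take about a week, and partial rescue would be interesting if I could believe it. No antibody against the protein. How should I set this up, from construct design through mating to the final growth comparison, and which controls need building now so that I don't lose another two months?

I'd use a low-copy RK2 vector, sequenced first, with roughly 400 bp upstream of gene one driving your gene and its ribosome binding site. Build wild type and both mutants together, with and without a C-terminal FLAG tag, so a blot can distinguish inactive from absent protein. Also make empty-vector versions of both the parent and deletion strains, and check downstream transcription by RT-qPCR, since polarity can cause partial rescue.

Mate on PSY for two to three days at 28°C, counterselecting the donor with chloramphenicol. Test your selection on the untransformed recipient, then restreak and PCR-confirm transconjugants.

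Compare three independent clones each on vanillate and arabinose, using washed, density-matched arabinose precultures. Check plasmid retention at the end, because loss mimics partial rescue. If it's unstable, restore each allele at the native locus.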